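Dear Mira,

When is a second stain really a second opinion? In mice making a long proline-arginine repeat protein, antibodies against its tag and its repeat can both leave sections blank, although denatured extracts contain it. Possibly its shape hides it. Both stains need accessible target, so one obstacle can defeat the pair. That brings me to your project.

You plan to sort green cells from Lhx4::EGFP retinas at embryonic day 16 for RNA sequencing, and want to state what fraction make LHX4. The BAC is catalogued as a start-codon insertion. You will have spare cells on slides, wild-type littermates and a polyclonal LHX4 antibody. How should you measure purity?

Sorting and staining may also hinge on one thing, and then the second merely repeats the first. Here the shared factor creates false positives. This GFP carries about 23 LHX4 residues, which a polyclonal can bind strongly. Cells selected for GFP would then look almost pure, whatever else they made.

A catalogued replacement can still be a fusion, so test the antibody before trusting it. Compare transgenic and wild-type sections for cytoplasmic staining, sequence the junction from the 5′ untranslated region into GFP, and stain unrelated cells expressing the fusion. If they light up, score your sorted cells with an antibody against a part of LHX4 that the fusion lacks, and report that fraction as your purity.

With best wishes for the sort.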